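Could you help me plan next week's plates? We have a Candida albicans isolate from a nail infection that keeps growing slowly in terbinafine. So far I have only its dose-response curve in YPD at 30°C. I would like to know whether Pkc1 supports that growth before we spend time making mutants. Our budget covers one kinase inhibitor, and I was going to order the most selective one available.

Order staurosporine. The more selective option, cercosporamide, can fail to enhance terbinafine even when Pkc1 matters, and it reportedly protects hypersensitive mutants from the drug. You could abandon a correct hypothesis because of that purchase. Its success with fluconazole is no guarantee, although both antifungals block ergosterol synthesis.

First titrate staurosporine alone in twofold steps from about 5 to 1,000 ng/mL, and keep the highest dose that leaves about 90% of growth. Repeat your terbinafine gradient with and without that dose, including concentrations that alone inhibit by less than half. Read OD600 after 48 hours at 30°C, subtract blanks, and divide each series by its own terbinafine-free control. Compare the lowest concentrations that cut growth by 80%.

The evidence behind this choice is narrow, so check compatibility in your isolate. Better growth with the inhibitor at inhibitory terbinafine doses signals antagonism. If nothing shifts, also confirm that your stock enhances micafungin.

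Sensitization would justify making the mutants. You will still need them, because staurosporine inhibits many kinases.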